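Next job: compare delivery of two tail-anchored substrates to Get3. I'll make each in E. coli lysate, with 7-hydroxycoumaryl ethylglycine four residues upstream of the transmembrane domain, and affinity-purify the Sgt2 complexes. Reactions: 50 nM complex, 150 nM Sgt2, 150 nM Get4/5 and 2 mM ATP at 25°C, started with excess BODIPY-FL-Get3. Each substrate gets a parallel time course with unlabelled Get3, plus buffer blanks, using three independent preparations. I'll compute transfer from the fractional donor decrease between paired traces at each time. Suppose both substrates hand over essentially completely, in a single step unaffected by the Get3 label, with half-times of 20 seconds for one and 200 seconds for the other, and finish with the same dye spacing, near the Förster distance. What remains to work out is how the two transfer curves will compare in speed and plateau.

The measured quantity is one minus the ratio of donor fluorescence with labelled Get3 to that with unlabelled Get3. Because the label does not affect handover, both reactions contain the same fraction of transferred substrate at every moment. If donor brightness is constant, the curve is simply that fraction multiplied by the final FRET efficiency.

The coumarin could, however, change brightness on moving from Sgt2 to Get3. That change occurs in both paired traces, so it cannot masquerade as FRET. It does leave some weighting at intermediate times, since the brighter state contributes more light. For a single exponential, the apparent half-time is the true value multiplied by log2(1 + 1/b), where b is brightness on Get3 relative to Sgt2. A 20% brightening shortens it by about 13%, and even a doubling shortens it by only about 40%. A shared change cancels from the comparison between substrates. Erasing a tenfold difference would require severalfold changes in opposite directions, which is implausible for the same dye in the same position and would be obvious in the unlabelled traces. Different final quantum yields could also shift the plateaus, but a 20% difference moves an efficiency of 0.50 only to about 0.55.

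Excess BODIPY-FL could also absorb light or leak emission into the donor channel. At around micromolar concentration or below, its absorbance at the coumarin wavelengths is small, and its emission lies well to the red of a channel near 450 nm. Any residual offset would be immediate and common to both substrates.

The curves should therefore rise to about the same plateau, a donor decrease near 50%, with one roughly ten times faster than the other. Half-times should be near 20 and 200 seconds, with about 97% of the plateau reached by 100 and 1,000 seconds respectively. The slower reaction needs about 20 minutes of recording to show that the endpoints match.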